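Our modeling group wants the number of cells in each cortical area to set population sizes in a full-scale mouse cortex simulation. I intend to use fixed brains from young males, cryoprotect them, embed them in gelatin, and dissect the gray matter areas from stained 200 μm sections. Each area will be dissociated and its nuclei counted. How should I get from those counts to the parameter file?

Those counts could undersize your model, since areas prepared this way sum to about a quarter to a third below intact cortex. Count each mouse's opposite cortex unsectioned, matching boundaries and white matter. In a few pairs, add the sectioned side's white matter and trimmings from within that outline. If this closes the gap, correct only for missed gray matter. If a consistent gap persists, first try multiplying each area by that mouse's intact total divided by its matching sectioned total. Then average across mice, and give the modelers raw counts and factors too.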